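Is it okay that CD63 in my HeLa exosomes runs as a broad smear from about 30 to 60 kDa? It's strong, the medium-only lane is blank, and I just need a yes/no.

Yes, that's normal. CD63 is heavily and variably glycosylated, so a 30 to 60 kDa smear is just what you'd expect from HeLa exosomes, and your blank lane argues against signal from the medium.

Keep the same blotting conditions, and if you quantify it, measure the whole smear on an unsaturated exposure.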